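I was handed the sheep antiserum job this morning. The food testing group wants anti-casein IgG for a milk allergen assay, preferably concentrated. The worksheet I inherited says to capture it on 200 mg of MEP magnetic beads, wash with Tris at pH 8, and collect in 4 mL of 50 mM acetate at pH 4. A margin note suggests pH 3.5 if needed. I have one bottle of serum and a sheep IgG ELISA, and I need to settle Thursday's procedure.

Putting 200 mg into 4 mL makes 50 mg/mL, which is a lot of bead for so little acetate. I could leave most of the antibody on the magnet, and I doubt that pH 3.5 would fix it. My better options are stronger buffer and more of it.

For 0.5 M acetate at pH 4, I can estimate the fraction released as 1/(1 + Kc), with c the bead concentration and K provisionally 0.017 mL/mg. That suggests just over half in 4 mL, or about three quarters in 10 mL. I will plan on 10 mL with ten minutes of thorough mixing, repeat if yield is short, and concentrate afterward.

That constant applies to rabbit antibody on one adsorbent, and other labs' experience is uneven, so I need a sheep check first. Tomorrow I will try small, equally loaded portions at 20 mg/mL across 0.05–1 M acetate. For each, I will divide eluted IgG by feed IgG minus unbound and wash IgG. Extra acetate costs purity, so I will also run a gel for albumin and go no stronger than the yield requires.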